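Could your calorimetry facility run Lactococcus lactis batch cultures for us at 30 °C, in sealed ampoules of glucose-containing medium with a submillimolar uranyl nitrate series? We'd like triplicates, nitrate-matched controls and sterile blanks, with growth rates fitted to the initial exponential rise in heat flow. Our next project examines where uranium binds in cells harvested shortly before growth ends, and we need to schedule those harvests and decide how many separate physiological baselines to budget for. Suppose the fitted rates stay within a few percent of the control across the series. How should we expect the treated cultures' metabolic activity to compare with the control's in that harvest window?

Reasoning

The runs sound feasible, subject to the facility's approval for uranium. The harder part is what matching early rates would mean. What does that fit measure? It measures how quickly heat flow multiplies while cells are few and the medium is fresh. It doesn't tell me how long that continues or how high the heat flow gets.

Could uranium be acting without changing that slope? I think so. Uranyl binds phosphate and organic ligands in medium, so little may be available at first. Lactococcus then ferments glucose to lactic acid. As the pH falls and lactate builds up, uranium speciation shifts, and more may reach cell surfaces. Meanwhile, exposure lengthens and the cells must spend more energy resisting acid. A burden that was invisible early could then limit metabolism. Your harvest falls in just that period.

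Could something else produce a late difference? Matched nitrate deals with the counterion, and sterile blanks cover most chemical heat. Oxygen depletion in sealed ampoules is a minor concern for a fermenter, and the controls share it. Could the uranium simply stay precipitated and harmless? That's possible, and it is the main reason I can't be certain. But it would give the same early slopes as delayed toxicity, so those slopes can't justify one baseline.

I therefore expect treated cultures to be less metabolically active than the control shortly before growth ends. I'd look for a lower, possibly shifted heat-flow peak, especially at higher doses. I'm moderately confident of the direction, but I can't infer the size. Part of the drop could reflect fewer cells rather than less activity per cell.

Budget a separate baseline for each concentration plus the control, merging them only if the late data agree. Record the complete heat-flow curves and schedule each harvest from its own curve. Measure biomass and pH in parallel ampoules at those times, so the binding results can be interpreted.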